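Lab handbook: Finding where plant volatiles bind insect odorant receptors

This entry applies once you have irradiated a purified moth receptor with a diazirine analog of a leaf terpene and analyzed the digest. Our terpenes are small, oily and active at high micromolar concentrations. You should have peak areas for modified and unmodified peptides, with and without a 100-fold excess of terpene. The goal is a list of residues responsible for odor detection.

Adducts form wherever activated probe meets protein, whether in a pocket or during a chance encounter. Excess terpene may fail to exclude a tighter probe even from a real pocket, so competition alone can shorten the list too much.

1. Compute modified/(modified + unmodified) area for every confident adduct. Mark unobserved regions untested, since they provide no evidence.
2. Titrate from 3 to 100 μM probe. Prefer early plateaus, because signal height depends on residue chemistry.
3. Replicate competition at minimal probe, where terpene competes best.
4. Rank early-labeling, protected sites highest and nonsaturating sites lowest. Hold reproducible, early-labeling, unprotected sites between them as unresolved. Require structural or functional support to advance these, because some are artifacts.
5. Demote sites in domains whose deletion spares the odor response, since binding need not affect function.
6. Dock both ligands in the terpene-stabilized conformation, because labels can land two helical turns away.
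7. Mutate the lining and measure resting and evoked currents. Surviving responses justify revisiting unresolved sites.

This precaution rests on little evidence, so verify that any known pocket survives the ranking.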